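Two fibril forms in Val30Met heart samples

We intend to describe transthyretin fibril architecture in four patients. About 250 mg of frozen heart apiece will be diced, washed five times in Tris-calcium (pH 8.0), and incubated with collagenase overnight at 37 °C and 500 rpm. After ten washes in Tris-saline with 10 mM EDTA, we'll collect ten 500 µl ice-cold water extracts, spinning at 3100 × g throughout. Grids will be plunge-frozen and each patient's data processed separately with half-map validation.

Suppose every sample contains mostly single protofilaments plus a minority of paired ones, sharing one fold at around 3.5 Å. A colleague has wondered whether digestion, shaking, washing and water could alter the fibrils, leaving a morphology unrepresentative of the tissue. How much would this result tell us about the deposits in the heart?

Water extraction was developed for amyloid-laden tissue from systemic amyloidoses. It relies on fibrils being abundant, resistant to collagenase, insoluble during saline washes and dispersible at low ionic strength. Cardiac transthyretin amyloid fits those requirements well: it forms plentiful extracellular deposits, with cores secured by extensive hydrogen bonding and tightly packed side chains.

Could the preparation create the observed fold? That would require those cores to unfold and reassemble into one ordered structure in all four samples. A night at 37 °C and pH 8, followed by cold water, is very unlikely to achieve this. Shaking can shorten fibrils, and contaminating proteases can trim exposed segments, but neither should rebuild the core.

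Pairing is somewhat more vulnerable, because contacts between protofilaments are smaller than those along them. However, manufacturing a majority of singles would require wholesale lengthwise separation, whereas agitation mainly breaks fibrils across their axis. Pairs with a regular twist and defined interface are also unlikely to be chance associations, particularly in water, which favours dispersal. Modest selection during washing, extraction and particle picking is more plausible, and would affect the percentages rather than the structures.

The result would therefore be good evidence that deposits in these four hearts share one protofilament fold, occurring in single and paired forms, with singles predominating among the extracted fibrils. At about 3.5 Å, the backbone path and bulky side chains should be interpretable. Exact proportions should be reported as those of the extracts, while fibril length, disordered segments and arrangement within the tissue remain undetermined.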